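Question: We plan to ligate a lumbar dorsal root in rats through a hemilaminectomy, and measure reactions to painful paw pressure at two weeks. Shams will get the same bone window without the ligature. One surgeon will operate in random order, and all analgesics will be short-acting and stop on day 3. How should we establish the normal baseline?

Best answer: Analgesic carryover is what people usually ask about, but eleven days is ample washout.

Notice instead that your control is an injury in its own right. Whenever a blank provokes the response under study, it can conceal the treatment's contribution while passing routine checks. Artificial saliva, for unknown reasons, can make cultured mouth cells pour out an inflammatory signal although their viability stays normal.

Your bone window could likewise raise the background, making root-injured rats seem closer to normal than they are. After sham spinal nerve ligation with bone removal, the operated-side paw can be hyperalgesic at two weeks despite normal thresholds and weight bearing. Reports conflict and your operation differs, so treat this as a suspicion to test.

Include age-matched naive rats. Preoperatively and on day 14, apply filaments up to 100 g, five times each, rating reactions from 0 (nothing) to 4 (licking or biting). Integrate the score in excess of 1.2 from each paw's original threshold upward. Accept shams as normal only if their change in area closely matches the naive change, with a narrow confidence interval.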